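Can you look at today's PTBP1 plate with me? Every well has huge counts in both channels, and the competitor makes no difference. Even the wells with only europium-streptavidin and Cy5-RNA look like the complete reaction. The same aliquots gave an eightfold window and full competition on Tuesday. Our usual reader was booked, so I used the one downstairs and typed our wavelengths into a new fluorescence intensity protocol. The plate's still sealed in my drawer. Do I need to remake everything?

You probably don't need to remake anything. My best bet is the fluorescence intensity protocol, which reads while the lamp is exciting the sample. TR-FRET relies on a delay to let scatter, plate autofluorescence and directly excited Cy5 die away. Without it, these swamp the signal, even in wells with no PTBP1.

Give the plate a quick spin and reread it, ideally on your usual reader. If you're downstairs again:

- Choose time-resolved fluorescence or a preset HTRF or LANCE protocol, provided the reader supports it.
- Excite at 320 to 340 nm and collect at 615 or 620 nm and 665 nm, preferably with filters.
- Copy Tuesday's timing, or start with a 60 µs delay and 400 µs integration.
- Set the gain and focal height on a complete reaction well, checking that neither channel saturates.

The 665/615 ratio should now be low in the protein-free and competitor wells. A sealed plate kept dark is usually fine for several hours, and often overnight.

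If it's still flat on your usual reader, make a few fresh complete, protein-free and competitor wells before repeating the whole plate. If those work, today's plate has aged or had a setup error. If they fail too, try fresh buffer and aliquots.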